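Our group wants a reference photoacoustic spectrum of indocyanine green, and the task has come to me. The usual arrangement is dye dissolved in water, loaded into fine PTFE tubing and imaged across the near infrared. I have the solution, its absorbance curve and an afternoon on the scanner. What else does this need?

Above all, I must view the dye's cross-section beside identical tubes of copper and nickel sulfate. If only the dye forms a ring, it has adsorbed to the PTFE. It apparently aggregates there, evening out its bands and moving its peak roughly 20 nm redward, so a simple tube average would misrepresent free dye. That figure has little evidence behind it, so I'll check my own setup. I'll multiply each spectrum by copper's cuvette absorbance over copper's photoacoustic signal. If nickel then matches its cuvette curve and the dye doesn't, I'll test another tube material.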